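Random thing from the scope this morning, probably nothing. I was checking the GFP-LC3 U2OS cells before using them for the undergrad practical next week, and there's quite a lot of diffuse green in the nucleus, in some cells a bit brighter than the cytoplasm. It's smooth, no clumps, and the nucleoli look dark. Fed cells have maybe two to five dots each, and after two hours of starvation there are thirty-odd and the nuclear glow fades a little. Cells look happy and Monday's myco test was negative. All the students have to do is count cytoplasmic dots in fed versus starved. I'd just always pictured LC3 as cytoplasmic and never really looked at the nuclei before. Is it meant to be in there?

Yes, it's meant to be there. Smooth nuclear GFP-LC3 with dark nucleoli is normal, even when it's a bit brighter than the cytoplasm. The unlipidated protein is small enough to get through nuclear pores, even with GFP attached, and endogenous LC3 has a nuclear pool too. The fading also fits, because LC3 moves out of the nucleus during starvation and is recruited onto autophagosomes.

Going from two to five dots to thirty-odd is a lovely response for a practical, so I'd use the cells as they are. Have the students count at least 20 cells per condition with the same exposure, and give them an example image showing what counts as a dot. Mention the nuclear glow in the handout, since someone is bound to ask. Split the cells so they aren't overgrown on the day, and give the fed controls fresh medium a couple of hours beforehand to keep their counts low.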